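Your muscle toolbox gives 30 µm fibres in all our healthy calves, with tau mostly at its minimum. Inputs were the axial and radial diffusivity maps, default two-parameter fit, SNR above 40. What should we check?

Check D0 first. Two-parameter fits usually fix it to axial diffusivity, which is probably too high, exaggerating restriction and driving tau and diameter down. Fit region-averaged radial diffusivity with all three parameters free, then scale axial diffusivity to match that D0. Expect a factor near 0.9 (about 1.6 µm²/ms), though protocols may differ. Refit, and check that tau leaves its minimum before constraining it.

If it doesn't, plot both diffusivities against time. If axial rises and radial is flat, suspect nominal b-values. Crusher and slice gradients add weighting as mixing time grows, so recompute the tensors with full b-matrices, including the reference images. A water phantom should then give constant diffusivity.

If radial diffusivity falls normally, check the expected units (especially seconds versus milliseconds) and the map order.

If your times stop near 100 ms, extend them to 500 ms or more. Lowering the tau bound won't supply the missing information.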